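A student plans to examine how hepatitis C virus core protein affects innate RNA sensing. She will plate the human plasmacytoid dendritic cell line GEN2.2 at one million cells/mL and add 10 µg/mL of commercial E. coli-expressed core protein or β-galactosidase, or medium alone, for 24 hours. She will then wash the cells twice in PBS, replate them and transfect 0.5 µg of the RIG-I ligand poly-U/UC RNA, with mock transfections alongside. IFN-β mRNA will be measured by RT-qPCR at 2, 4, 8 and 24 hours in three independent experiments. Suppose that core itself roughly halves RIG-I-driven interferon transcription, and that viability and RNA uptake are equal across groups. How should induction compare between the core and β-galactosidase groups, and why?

If this experiment gave a misleading answer despite satisfactory controls, the likeliest hidden step would be the protein preparation. Both proteins can carry bacterial endotoxin, but not necessarily in equal amounts, so β-galactosidase could match medium alone while a dirtier core preparation altered the cells. Washing would not reverse a day of endotoxin-induced tolerance, and mock transfections would not reveal it, because any early transcription would have subsided.

That chain requires the cells to respond appreciably to endotoxin. Human plasmacytoid dendritic cells, which GEN2.2 models, rely chiefly on TLR7 and TLR9, have little TLR4 or CD14, and respond poorly to lipopolysaccharide. A cell line also lacks the contaminating monocytes that can relay such effects in primary preparations. Moreover, RIG-I signals through MAVS, bypassing the receptor-proximal steps where much of endotoxin tolerance operates. Contamination would have to shift this separate pathway by roughly twofold to mimic or cancel the stated effect, which is unlikely here. Checking each lot's endotoxin content is reasonable, but does not alter the prediction.

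IFN-β induction in core-treated cells should therefore be about half that in β-galactosidase-treated cells, equivalent to roughly one extra cycle in normalized Ct. The β-galactosidase group should resemble medium alone, and mock transfections should remain near baseline. The gap should be clearest around peak induction, probably at the intermediate time points. With viability and RNA uptake equal, it reflects core's reduction of RIG-I-driven transcription, although it does not identify the step inhibited.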